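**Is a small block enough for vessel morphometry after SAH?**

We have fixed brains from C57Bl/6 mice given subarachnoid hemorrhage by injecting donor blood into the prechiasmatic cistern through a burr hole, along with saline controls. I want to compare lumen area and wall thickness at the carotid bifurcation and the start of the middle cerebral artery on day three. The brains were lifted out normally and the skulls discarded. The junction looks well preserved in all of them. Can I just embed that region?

**Best answer:** Yes, embed the region you planned. Discarding the skulls has cost you nothing for this question.

A bifurcation block becomes risky when the bleed is made with an endovascular filament and the aim is to capture the tear. In C57Bl/6 mice, the filament often seems to leave the internal carotid at a sharp turn just inside the skull, so people doing that work need the artery all the way back to the carotid canal.

Your blood was injected into the cistern. Nothing was pushed along the carotid, so there is no filament tear to hunt for, and the mice's proximal bend has no bearing on your sampling. You are measuring a segment chosen in advance, and you have it.

Trim each brain to the same landmarks and orient the block so that the segment being measured is cut squarely, since oblique sections distort both measurements. Take sections at matching distances from the junction, process both groups alike, and have someone blinded to group measure them. Use the mouse as the unit of analysis.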